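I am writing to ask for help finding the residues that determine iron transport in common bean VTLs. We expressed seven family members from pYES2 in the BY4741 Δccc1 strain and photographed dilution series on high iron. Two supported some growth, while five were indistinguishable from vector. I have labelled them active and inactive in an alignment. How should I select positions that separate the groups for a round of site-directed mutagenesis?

Growth in a Δccc1 assay depends on the yeast background as well as on the protein being expressed. A plant VTL that gives no rescue in BY4741 can give partial rescue in DY150, a W303 derivative. Some of your five "inactive" proteins may therefore transport iron, and residues picked from that grouping could be irrelevant. Replicating the original plates would preserve any wrong labels, so I would proceed as follows.

First, ask for DY150 Δccc1 and its parental strain, and postpone ordering primers. If you cannot get them, delete CCC1 in another W303 strain and validate it before use.

Second, move all seven plasmids into the new mutant. Prepare empty-vector versions of both mutant and parent, plus the mutant expressing Arabidopsis VIT1. Your two rescuing proteins are useful additional references, as VIT1 alone cannot show that modest activity will register.

Third, plate a fivefold dilution series of each on uracil-free synthetic galactose agar, both unsupplemented and with 5 mM FeSO4. Check that all grow on the former, and that iron holds back the vector-only mutant but allows the positive controls to grow. Adjust the concentration if they are hard to tell apart.

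Fourth, relabel the proteins, counting reproducible growth above the vector-only mutant as rescue. The background effect rests on scant evidence and does not necessarily affect every VTL, so compare the new plates with your photographs to see which calls change.

Fifth, try any remaining negatives on less iron, and examine whether the proteins accumulate and where they go. Leave absent or misdirected proteins out of the residue comparison.

Finally, return to the alignment and choose positions conserved among rescuers but different in the rest, if two groups remain. Treat these as hypotheses about clearing iron from the yeast cytosol, since a protein that fails there may still work in bean.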